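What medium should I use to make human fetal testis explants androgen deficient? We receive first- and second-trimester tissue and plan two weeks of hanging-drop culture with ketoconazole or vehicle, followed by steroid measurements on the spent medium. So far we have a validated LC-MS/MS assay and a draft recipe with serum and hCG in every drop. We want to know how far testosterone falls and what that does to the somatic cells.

**Best answer:** Take hCG out of the shared recipe and give it its own arm. It seems a sensible way to keep Leydig cells working, but it can mask suppression by ketoconazole, plausibly because stimulation offsets a partial enzyme block. Your treated tissue might never become deficient. Even second-trimester explants make enough testosterone unaided to show inhibition in a 14-day pool.

1. Prepare MEMα with 10% fetal bovine serum, 2 mM glutamine, 2 mM pyruvate, and 1× each of insulin-transferrin-selenium, non-essential amino acids and penicillin/streptomycin. Add no hCG or LH.
2. Split each fetus's tissue among vehicle, 1 µM ketoconazole, 1 IU/mL hCG to confirm responsiveness, and 1 µM flutamide to check specificity by blocking the androgen receptor. Match DMSO at 0.1%.
3. Culture 1 mm³ fragments in 40 µL hanging drops for 14 days. Replace all medium every 48 hours and pool it per fragment, accepting that this hides transient effects.
4. Measure testosterone and androstenedione by LC-MS/MS. Percentage suppression is 100 × (1 − treated/mean vehicle value from the same fetus). Use paired tests within age groups.
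5. Confirm suppression at each age. Expect testosterone to fall by about two thirds in early tissue and a third to a half later. If suppression is weak, pilot a dose series, checking cords, cleaved PARP and BrdU, because 10 µM can disrupt cords.
6. Measure secreted INSL3, AMH and inhibin B, since staining can look normal despite altered function. Unchanged hormones in older tissue could reflect either lower sensitivity or weaker suppression.

Evidence for masking is thin, results differ between labs, and the effect of low hCG doses is unknown, so check this in your own tissue. If you need hCG for longer cultures, serum-free medium or stimulated secretion, first run vehicle and ketoconazole with and without it. Keep it only if suppression persists.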